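Two wells contain the same cells and the same nanobody, a small antibody fragment. Only the well with a receptor-binding drug lights up. A nanobody can contact both receptor and drug, possibly because drug lingered during its selection. Omit one contributor to a binding site, then, and you may file a binder as a nonbinder.

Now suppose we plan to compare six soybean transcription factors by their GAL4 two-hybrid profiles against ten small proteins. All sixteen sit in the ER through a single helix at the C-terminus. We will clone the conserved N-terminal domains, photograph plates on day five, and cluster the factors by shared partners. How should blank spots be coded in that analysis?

Before coding anything, notice that the measurement concerns domains while the conclusion concerns proteins. Whatever was left out may have completed the interface or brought the participants into line, and its absence pushes results towards zero. Our anchor regions could be doing what the drug does, although by some other mechanism. We might then cluster factors together simply because we had disabled them all. And since the omission is in the DNA, the repair comes at cloning.

Code those blanks as unresolved, and collect the main matrix with full-length proteins. Tail-anchored ER proteins can discriminate between partners in an ordinary GAL4 assay, whereas anchorless versions can lose every signal. Put GAL4 domains on the N-termini, keep helices and tails, and test both orientations. Make a second matrix with constructs ending just before the helix, checking their expression. Include empty vectors and an unrelated tail-anchored ER protein to flag sticky constructs. Then cluster on the full-length results, recording their blanks as "not detected", and use the deletions to mark which signals require an anchor region.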